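A stem cell biologist might reasonably expect an empty carrier to do nothing. However, the lipid-protein disks used to deliver growth signals can expand mouse blood progenitors with nothing aboard. Nobody knows why, but using buffer as the baseline inflates the cargo's contribution.

In rodent malaria parasites, candidate gene activators are anchored to DNA by the protein TetR. The anchor can switch on the reporter unaided, so a useless candidate may score well. Each calculation mistakes the effect of an assembly for that of one feature.

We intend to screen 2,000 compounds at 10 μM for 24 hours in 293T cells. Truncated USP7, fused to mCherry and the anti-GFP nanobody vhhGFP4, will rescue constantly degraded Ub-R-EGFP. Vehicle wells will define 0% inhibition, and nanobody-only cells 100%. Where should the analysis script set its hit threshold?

This scale equates silencing a component with removing it, although a silent component still has bulk.

- **The assembly** is the bound USP7 fusion, like the loaded disk or TetR fusion.
- **The credited feature** is catalysis, like the cargo or activator.
- **The true baseline** is tethered dead USP7, like the empty disk or bare anchor.

If that baseline is high, complete inhibition will score as slight, and real hits will be discarded.

For this fusion it lies almost at the active enzyme's level, possibly because persistent binding protects the reporter. Rescaling therefore leaves too little window for a useful threshold. First introduce R35Q into the nanobody, loosening it enough that rescue requires catalysis. Define 100% with the dead R35Q fusion at matched mCherry, confirm that FT671 lowers EGFP, and then set the cutoff beyond the scatter of vehicle wells.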